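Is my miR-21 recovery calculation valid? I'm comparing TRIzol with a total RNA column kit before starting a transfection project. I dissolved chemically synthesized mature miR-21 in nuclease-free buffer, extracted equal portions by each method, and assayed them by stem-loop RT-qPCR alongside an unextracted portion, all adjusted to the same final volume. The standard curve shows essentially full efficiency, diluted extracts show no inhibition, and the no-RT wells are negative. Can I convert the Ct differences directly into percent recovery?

**Best answer:** Yes, you can. These assays can overread when an extract contains plasmid or genomic DNA encoding the precursor, and no-RT wells can miss that because the signal mostly needs reverse transcription. Your starting material, however, is synthetic RNA in buffer, so there is no such DNA to carry over and no reason to add DNase.

Calculate percent recovery as 100 × 2^(Ct unextracted − Ct extracted). A one-cycle delay means that you recovered about half. Average over independent extractions and compare the two methods as you planned.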